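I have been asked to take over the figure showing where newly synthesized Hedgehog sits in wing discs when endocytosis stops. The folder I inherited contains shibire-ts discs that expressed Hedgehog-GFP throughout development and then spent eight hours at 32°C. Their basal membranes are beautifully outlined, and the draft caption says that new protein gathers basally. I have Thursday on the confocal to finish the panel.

These discs cannot support that caption. They held a gradient before the block, so the outlines could reflect old protein or greater dose. I need Gal80ts, with Dynamin restored in producing cells, so that one shift from 18°C to 32°C starts expression and the block together. Then I expect apically biased puncta without basal buildup. I will image the full depth, lumen included, at 0.5 µm steps and choose planes from XZ views. Evidence for the bias is only qualitative, so I will compare both expression histories side by side.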